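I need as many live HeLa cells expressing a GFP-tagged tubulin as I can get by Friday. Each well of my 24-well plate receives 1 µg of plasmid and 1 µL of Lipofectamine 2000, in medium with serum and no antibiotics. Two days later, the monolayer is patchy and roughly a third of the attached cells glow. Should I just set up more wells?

Try blocking apoptosis first. Those gaps may reflect caspase-dependent death triggered by lipofection, which gentle medium does not necessarily prevent and extra wells would only repeat.

Twenty minutes before adding complexes, give each 500 µL well 1 µL of 50 mM Q-VD-OPh, a pan-caspase inhibitor, in DMSO. Maintain that 100 µM concentration until your 48-hour readout, including through medium changes. Survival and the green fraction can both rise substantially. Evidence covers few lines, so compare against 0.2% DMSO alone, counting floating and attached cells together.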